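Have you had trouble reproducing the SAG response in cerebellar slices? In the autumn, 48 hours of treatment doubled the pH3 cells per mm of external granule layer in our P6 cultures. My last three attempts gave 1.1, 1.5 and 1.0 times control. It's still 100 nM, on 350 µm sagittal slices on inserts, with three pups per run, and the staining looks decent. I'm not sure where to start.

I'd start with the SAG stock, especially if it dates from the autumn. Repeated thawing or precipitation can lower the effective dose. Make a fresh stock in dry DMSO, freeze single-use aliquots, and replace the medium and drug daily.

Before using more pups, compare your raw counts with the autumn's. If controls are unchanged and treated counts have fallen, that fits weak SAG. If controls have risen, endogenous Shh may be leaving little room for a response, so check pup age and any new medium or supplement lots. If both have fallen, look for pyknotic nuclei and a thin external granule layer, and check dissection time and medium level.

Then split each pup's slices between vehicle, old SAG at 100 nM, and fresh SAG at 100 and 300 nM. Compare the same vermal lobules at the same depth, since regional differences and sparse pH3 counts can blur a twofold effect.

If you can spare slices, measure Gli1 by qPCR at 24 hours. Induction only with fresh SAG settles it, while none with either points to the cultures. If Gli1 rises but pH3 doesn't, switch to a two-hour EdU pulse, which gives you many more cells to count.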